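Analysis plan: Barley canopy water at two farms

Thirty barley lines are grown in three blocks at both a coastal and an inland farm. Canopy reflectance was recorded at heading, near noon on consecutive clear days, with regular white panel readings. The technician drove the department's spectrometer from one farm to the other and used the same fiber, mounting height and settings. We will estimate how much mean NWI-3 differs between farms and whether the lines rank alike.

Site comparisons at 970 nm can be biased when the sites are measured through different mirrors or gratings, since white referencing may leave an offset. Here one unchanged spectrometer measured both farms a day apart, so the values already share a scale and need no paired calibration.

We will analyze NWI-3 directly, fitting farm, line and their interaction as fixed effects and block within farm as random. We will report the farm contrast with its confidence interval, reading more negative values as more canopy water, and compare line rankings between farms.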